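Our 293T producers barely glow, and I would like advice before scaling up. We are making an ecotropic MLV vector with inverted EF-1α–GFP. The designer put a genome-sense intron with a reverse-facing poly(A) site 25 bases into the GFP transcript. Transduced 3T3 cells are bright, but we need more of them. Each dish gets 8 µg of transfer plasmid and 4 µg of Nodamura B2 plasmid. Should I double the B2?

Take the B2 out instead. Your insert terminates the GFP transcript in producers, which explains their dimness and prevents double-stranded RNA. With that problem solved, B2 can drag titer down. The size of the loss is poorly established, so run three side-by-side pairs with 4 µg of either B2 or empty plasmid, and titer below 20% positive.

Should yields stay low, check for competing splice sites around the packaging signal and move to a backbone lacking them. Keep your envelope, because VSV-G lets spliced progeny re-enter producers, potentially restoring double-stranded RNA.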